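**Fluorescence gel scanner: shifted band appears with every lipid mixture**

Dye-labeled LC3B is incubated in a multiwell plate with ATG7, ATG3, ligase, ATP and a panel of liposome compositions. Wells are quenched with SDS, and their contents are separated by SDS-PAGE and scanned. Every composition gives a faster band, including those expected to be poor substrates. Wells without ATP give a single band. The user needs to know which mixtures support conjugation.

**Likely cause:** The scanner detects everything labeled at the LC3B-II position. That can include AMPylated LC3B, a soluble intermediate that ATG7 makes without any membrane. An inactive mixture can therefore look productive. ATP-free wells are blank at this position because neither species can form.

**Remedy:**

1. Set up fresh reactions, adding wells without ATG3 and wells without liposomes.
2. Transfer them, unquenched, to ultracentrifuge tubes and spin at roughly 180,000 × g for 30 minutes. This must precede SDS, which dissolves the membranes.
3. Promptly draw off all the supernatant. Bring both fractions to the same volume in sample buffer and load equal volumes.
4. Scan below saturation and subtract background. Percent lipidation is 100 times the fast pellet signal divided by the total LC3B signal in both lanes.

**Confirmation:** Leaving out ATG3 should abolish the fast pellet band, while the soluble intermediate persists. Do not simply subtract that control from unfractionated wells, since productive reactions may consume the intermediate. Use a lipid tracer in another channel to verify that each composition sediments, as poor recovery mimics poor conjugation.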